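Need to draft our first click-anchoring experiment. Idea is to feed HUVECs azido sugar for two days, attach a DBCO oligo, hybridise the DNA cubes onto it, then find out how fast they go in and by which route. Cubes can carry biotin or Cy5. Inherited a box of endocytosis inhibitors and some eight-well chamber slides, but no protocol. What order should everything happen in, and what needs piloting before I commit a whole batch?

Pilot the labelling first, then cube binding, timing and finally inhibitors.

Feed 25 to 50 µM Ac4ManNAz for 48 hours, wash, and add 10 µM DBCO oligo for 30 to 60 minutes at 37°C. Check anchoring with a fluorescent complement against sugar-free cells. Next, hybridise 10 to 100 nM cubes for 30 minutes at 4°C, including a no-oligo control. Wash, warm, and fix at 0, 15, 30, 60 and 120 minutes.

Ideally use both labels, since fluorescent streptavidin on chilled cells before fixation marks only the Cy5 cubes still outside. Check by gel that cubes survive your medium.

Test inhibitors around half-maximal uptake, pretreating for 30 minutes, with vehicle and 4°C controls. Pretreatment can reduce binding even with click anchors, mimicking blocked entry, so express uptake relative to each condition's own time-zero surface signal. Pilot doses against cube binding and transferrin and dextran uptake on gelatin-coated slides, because HUVECs detach easily.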